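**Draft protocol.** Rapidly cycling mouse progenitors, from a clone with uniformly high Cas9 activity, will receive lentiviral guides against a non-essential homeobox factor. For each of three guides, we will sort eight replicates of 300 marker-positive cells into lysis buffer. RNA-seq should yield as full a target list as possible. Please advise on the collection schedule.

**Comments.** Weak Cas9 is the customary concern, but your clone answers it.

The schedule matters more, because you are sampling a process that keeps evolving after it starts, and its later phase can conceal its first. By an unrelated and uncertain mechanism, the insecticide lotilaner boosts a fly receptor's first response to dilute GABA but inhibits subsequent ones, so late recordings miss the boost.

Your first phase is the shift in target expression, which competition or compensation might erase, leaving real targets off the list. In dividing pools, a strong day 3–5 signature can be lost by about day 7, and neither sorting nor non-essential status guarantees protection. Results vary among groups, so establish your own window.

1. Pilot days 2, 3, 4, 5 and 7 with time-matched controls.
2. Collect on the earliest day when the guides give a consistent signature.
3. If a pilot is impossible, use day 4, or day 2 for essential factors.
4. Record any late negative as inconclusive until days 3–5 have been tested.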